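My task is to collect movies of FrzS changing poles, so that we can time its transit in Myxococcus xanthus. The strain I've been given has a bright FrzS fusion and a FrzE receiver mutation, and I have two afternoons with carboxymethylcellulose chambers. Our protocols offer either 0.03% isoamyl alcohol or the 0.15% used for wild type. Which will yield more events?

The larger dose was chosen for cells with their inhibition intact, and I'd be borrowing it for cells without. Once a pathway has nothing reining it in, extra input can carry it past the range in which it toggles at all.

With the receiver disabled, 0.15% would do just that. I'd spend both afternoons filming cells that rarely change poles, and perhaps blame the fusion.

I'll take 0.03%. Receiver mutants beat wild type for reversals below about 0.075%, but practically quit at higher doses, probably from too much signaling. A short pilot at 0, 0.03 and 0.06% will show where events are plentiful in my chambers. If they thin out as the dose rises, I'll back off. Should we later need 0.15%, I'll delete the amplifier FrzZ and look for the return of moderate switching, which excess signal predicts and insufficient signal doesn't.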